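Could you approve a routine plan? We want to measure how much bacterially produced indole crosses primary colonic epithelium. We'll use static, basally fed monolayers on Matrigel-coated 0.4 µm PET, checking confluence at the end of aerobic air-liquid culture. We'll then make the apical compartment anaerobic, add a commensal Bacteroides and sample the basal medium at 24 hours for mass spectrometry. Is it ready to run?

Not quite, because you certify the barrier in one environment and rely on it in a harsher one. Things that look equivalent in undemanding conditions may separate once challenged. On ordinary plates, Aspergillus niger and mutants unable to make its resting bodies look alike; detergent in a suitable agar reveals the difference. Nobody knows why, so I'm borrowing only the pattern.

Your aerobic check likewise can't distinguish a support that will last from one that won't. Sheets on standard PET develop damaged patches without apical oxygen, and most cells can die or detach after a day with bacteria. Indole would leak through the gaps, and you would overestimate epithelial transfer.

Put a dried collagen I film on 8 µm PET, beneath the Matrigel. Don't omit the film, or the cells won't reach confluence. Treat the PET with plasma for five minutes, 5% aminopropyltriethoxysilane for an hour and 1% glutaraldehyde for 30 minutes. Gel neutralised 1 mg/mL collagen on it, dry at 40 °C for at least five hours, and rinse. Before collecting samples, confirm whole-membrane coverage after a complete trial coculture with your donor.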